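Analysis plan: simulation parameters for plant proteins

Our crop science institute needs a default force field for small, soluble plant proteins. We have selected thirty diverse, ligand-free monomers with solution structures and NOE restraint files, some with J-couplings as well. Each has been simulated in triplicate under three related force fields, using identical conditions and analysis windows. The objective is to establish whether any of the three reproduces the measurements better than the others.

Scoring will use the combined triplicate, since the measurements average over conformations that individual runs may miss. Each restraint's distance will be R = [mean(r^−p)]^(−1/p) across all three runs, evaluated at both p = 3 and p = 6. The mean of max(0, R − upper bound) over all restraints will give one value per protein and force field.

We will then group the largest violations by residue, because a single wrongly assigned ring can outweigh a force-field difference of hundredths of an ångström. Defensible reassignments will apply throughout, with results shown before and after.

Deviations in J-couplings, hydrogen bonds, radius of gyration and size-normalized RMSD will reveal whether gains carry costs elsewhere.

Replicate scatter omits protein-to-protein variation, so inference will rest on mixed-effects models. Force field will be fixed and protein random, with replicate nested for per-run metrics. We will power-transform metrics with non-Gaussian residuals, run likelihood-ratio tests for force field, and control the false discovery rate in pairwise comparisons.

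A default will be recommended on accuracy only if its advantage survives dropping each protein and replicate. Effect sizes and conflicting metrics will be reported.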